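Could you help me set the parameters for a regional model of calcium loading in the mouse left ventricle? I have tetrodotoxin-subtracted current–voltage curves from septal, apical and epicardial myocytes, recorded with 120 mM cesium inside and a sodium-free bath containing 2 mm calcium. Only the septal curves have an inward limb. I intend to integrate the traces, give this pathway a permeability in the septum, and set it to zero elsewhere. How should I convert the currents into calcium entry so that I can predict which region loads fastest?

Converting these traces directly would build a false all-or-none pattern into your model. They contain Cs⁺ flowing out through Na⁺ channels along with Ca²⁺ flowing in, because tetrodotoxin removes both. Their integral is net charge, which understates septal Ca²⁺ entry and can miss apical entry altogether. I would proceed as follows.

1. **Remeasure all three regions with impermeant N-methyl-D-glucamine (NMDG⁺) inside.** Everything else depends on this. Use 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. Add nearly equimolar HCl to reach pH 7.3, with Tris base if you go too far. Check that no ingredient brings in Cs⁺, K⁺ or Na⁺.
2. Give every region the same bath of 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, set to pH 7.4 with HCl. Its measured osmolality should slightly exceed the pipette solution's.
3. Holding at −100 mV, collect sweeps every 5 mV from −90 to −25 mV. Subtract matching sweeps in at least 10 µM tetrodotoxin and normalize to capacitance.
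4. Screen cells before pooling them. If one shows outward current or reverses at a negative voltage, extend dialysis and look for drift. Make sure a −50 mV hold eliminates the signal, while 100 µM Ni²⁺ and 1 µM verapamil spare it.
5. Integrate each new difference current to get the charge Q. Calcium entry in moles is −Q/(2F), where F is 96,485 C/mol. Fit each region's permeability to its full current–voltage curve.

Expect the apex to have less current than the septum, with similar voltage dependence. That expectation rests on limited room-temperature evidence and does not extend to the epicardium, so let your new recordings set those values. Until then, treat both permeabilities as unknown and run the model over a range.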